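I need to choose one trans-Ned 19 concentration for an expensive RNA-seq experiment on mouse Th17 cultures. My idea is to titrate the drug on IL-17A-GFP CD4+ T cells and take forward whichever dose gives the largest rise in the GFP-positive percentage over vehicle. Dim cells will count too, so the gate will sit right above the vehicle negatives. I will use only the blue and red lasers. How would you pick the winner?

Make sure the ranking reflects the reporter before you pay for sequencing. Trans-Ned 19 contributes signal to the GFP channel in these cells even with no UV laser running. Negatives that slip over your tight vehicle gate will count as IL-17A producers, so you could select a dose for its background.

Polarise wild-type CD4+ T cells alongside the reporter cells, at every dose, and harvest and acquire them identically. First view the vehicle and top-dose wild-type samples under the vehicle gate. If they are alike, rank with that gate. If the treated cells are brighter or cross more often, whether or not the light comes from the drug molecule itself, a defensible course is to gate each reporter sample on the wild-type sample given its dose. Use the same upper percentile each time.

Then subtract each mouse's vehicle percentage from its treated percentages. A real rise is quite plausible, as partly inhibitory doses increase the IL-17A reporter-positive fraction even with matched gates. Sequence the dose with the largest consistent gain under the gating your controls support.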